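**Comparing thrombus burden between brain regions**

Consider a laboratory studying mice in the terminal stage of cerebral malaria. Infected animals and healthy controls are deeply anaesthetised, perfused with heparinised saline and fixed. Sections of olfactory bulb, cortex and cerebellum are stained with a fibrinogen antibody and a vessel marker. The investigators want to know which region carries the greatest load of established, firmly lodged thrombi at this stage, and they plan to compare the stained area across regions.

A preparation is suitable if it preserves the thing being measured. Perfusion becomes a problem when the aim is to date the beginning of coagulation. The earliest coagula are mobile and transient, so a flush probably removes them, and that question requires a readout made without perfusion.

Here the target is firmly lodged thrombus in late disease, which is the material that perfusion leaves behind. The flush is also useful, since it clears soluble fibrinogen that would otherwise stain in unobstructed vessels. The planned procedure is therefore appropriate.

Perfuse all animals with the same volume at the same rate. Take sections at matched anatomical levels, stain them together, and image them with fixed settings. With the slides coded, apply a threshold set from the healthy controls and measure the positive area within vessels. Divide this by total vessel area, because regions differ in vascular density. Average the fields to obtain one value per region per mouse, and compare regions within animals. Report the result as established thrombus burden at the terminal stage.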